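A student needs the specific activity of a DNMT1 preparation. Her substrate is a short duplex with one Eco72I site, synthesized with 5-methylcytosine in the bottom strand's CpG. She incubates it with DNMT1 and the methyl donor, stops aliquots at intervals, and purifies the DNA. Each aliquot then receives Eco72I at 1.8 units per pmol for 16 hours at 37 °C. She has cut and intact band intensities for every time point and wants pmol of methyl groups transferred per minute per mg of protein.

**1. Can she count intact DNA as product?**

No. Her starting material is hemimethylated, and very roughly half of it survives this digest without any DNMT1 treatment. Assuming that it is strongly protected would also be wrong, despite the methyl group beside the scissile bond. Expect cleavage to fall from around half toward zero as the second strand becomes methylated.

**2. What must she measure first?**

She needs h, the fraction of hemimethylated substrate cut, because one half is too loosely established to use as a constant. She should digest unmethylated, top-methylated, bottom-methylated and fully methylated versions under her assay conditions. The first must cut completely and the last should resist. Both others should cut partly, and the bottom-methylated one supplies her h.

**3. How does she obtain the activity?**

With no unmethylated substrate present, a cut fraction C means that C/h remains hemimethylated. Methyl groups transferred therefore equal (1 − C/h) times the pmol of duplex. She divides the initial slope against time by the mg of DNMT1. Using the intact fraction directly would multiply that slope by h, roughly halving the reported activity.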